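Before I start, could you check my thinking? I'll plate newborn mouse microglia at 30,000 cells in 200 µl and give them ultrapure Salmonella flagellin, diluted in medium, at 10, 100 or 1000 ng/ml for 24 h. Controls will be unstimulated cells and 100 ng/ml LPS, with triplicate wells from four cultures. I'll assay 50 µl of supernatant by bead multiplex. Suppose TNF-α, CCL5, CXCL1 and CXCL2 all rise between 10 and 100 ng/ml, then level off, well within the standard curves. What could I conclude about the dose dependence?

Let's sketch the curve, rising from 10 to 100 ng/ml and flat to 1000, and ask what could flatten it. The readings sit well inside the standard curves, so we can set aside a detector ceiling.

Could the top dose kill cells, leaving fewer to secrete? For that to mimic a plateau, cell loss would have to offset extra output per cell closely for all four analytes. Hiding a doubling would mean losing about half the cells early in the incubation. Flagellin can cause pyroptosis through NAIP–NLRC4, but it must reach the cytosol, and we are adding ultrapure protein in medium without a delivery agent. Substantial killing is therefore unlikely. Meanwhile, 100 ng/ml is roughly 2 nM, a reasonable concentration for TLR5 signalling to be near its maximum.

We can conclude that release of all four mediators is dose dependent and reaches a plateau by about 100 ng/ml, with no further gain at 1000 ng/ml. That makes 100 ng/ml a sensible working dose. The plateau describes 24-hour accumulation and needn't mean that every receptor is occupied. If we wanted an EC50, we would add doses below 10 and between 10 and 100 ng/ml.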